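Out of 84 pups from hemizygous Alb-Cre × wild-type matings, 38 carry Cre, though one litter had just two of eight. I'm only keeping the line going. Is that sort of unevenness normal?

Yes, that's normal. You have 45% carriers, well within chance of the expected 50%, and about one litter of eight in seven will have two carriers or fewer.

To keep the line going:

1. Continue crossing hemizygotes to wild-type mice of the same background, since standard Cre PCR won't distinguish one copy from two after an intercross.
2. Keep two or three pairs, replacing them at around six to eight months, so one thin litter never leaves you short.
3. Confirm each new breeder's genotype, ideally with an Alb-Cre-specific assay if you house other Cre lines.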